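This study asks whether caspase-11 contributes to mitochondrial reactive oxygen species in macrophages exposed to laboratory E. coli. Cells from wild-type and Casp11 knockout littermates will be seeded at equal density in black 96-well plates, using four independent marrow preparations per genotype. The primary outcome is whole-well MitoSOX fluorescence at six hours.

Because pyroptotic cell loss could conceal higher wild-type ROS, all conditions will run with and without 5 mM glycine, from one hour before stimulation through reading. Glycine blocks rupture but spares gasdermin D pore activity. Interpretation will require wild-type lactate dehydrogenase release with glycine to approximate knockout release, since the approach has had little validation. Failing that, we will shorten stimulation. Blank-corrected signals, divided by their corresponding unstimulated controls, will enter a two-way ANOVA. A genotype-by-glycine interaction, with wild type higher under protection, will support a masked caspase-11 contribution.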